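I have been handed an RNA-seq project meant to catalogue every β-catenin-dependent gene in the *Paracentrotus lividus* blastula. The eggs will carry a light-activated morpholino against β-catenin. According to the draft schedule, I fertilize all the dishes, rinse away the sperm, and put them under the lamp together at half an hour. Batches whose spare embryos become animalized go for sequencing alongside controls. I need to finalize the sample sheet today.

That half hour worries me, because protein made beforehand survives the block. About 20 minutes of translation already brings skeletogenic genes to roughly control qPCR levels, even in embryos that end up animalized. Sequencing counts the same transcripts, so I would probably miss dependent genes such as *alx1*.

I will illuminate one group at 365 nm before adding sperm and judge dependence from that, checking it against plain morpholino injected into eggs. The timing evidence is slim, so I will keep the half-hour group to see which genes need only brief production.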